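It is easy to read a feeble oxidative burst in cattle neutrophils as evidence of a sick cow. If the blood has spent the working day in a refrigerator, however, many of these short-lived white cells are already dying. Whenever a specimen declines on its own, the decline can be credited to whatever the investigator happens to be studying.

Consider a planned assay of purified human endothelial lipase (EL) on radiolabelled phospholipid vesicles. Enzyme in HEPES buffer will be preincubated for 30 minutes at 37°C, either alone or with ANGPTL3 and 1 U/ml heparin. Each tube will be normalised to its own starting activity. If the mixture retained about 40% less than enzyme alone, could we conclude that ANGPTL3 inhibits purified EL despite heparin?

The design holds a short-lived material in two environments and assumes that it fades equally in both. Normalising removes differences at the start, but leaves any that grow afterwards. EL stands where the neutrophils stood, and ANGPTL3 may be taking the blame as illness did. With blood, one keeps delays short and equal. Equal delays are insufficient when the rates differ.

In conditioned medium they do differ. This heparin dose blocks ANGPTL3, yet lowers EL's half-life at 37°C from about 25 minutes to 15, enough to produce the entire supposed gap. The mechanism is unknown, and purified enzyme may behave differently, but the conclusion is unsafe until that is checked.

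Run enzyme with and without heparin, each with and without ANGPTL3, and sample at 0, 5, 10, 20 and 30 minutes. If faster decay explains the gap, heparin alone should reproduce it. Claim inhibition only to the extent that ANGPTL3 lowers activity below that heparin baseline at the same time point.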